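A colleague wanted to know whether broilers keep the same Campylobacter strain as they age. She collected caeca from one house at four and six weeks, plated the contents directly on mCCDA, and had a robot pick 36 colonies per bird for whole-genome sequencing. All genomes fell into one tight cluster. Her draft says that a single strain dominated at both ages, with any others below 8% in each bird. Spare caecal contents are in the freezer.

The genomes show that one strain persisted, but they do not establish dominance. Her limit, 1 − 0.05^(1/36), applies to colonies the robot could pick. An abundant type can grow on the same plate yet be missing from the picks, possibly because it spreads. Every pick can belong to a type forming only about a fifth of the sample. Neither finer typing nor extra picks removes that selection.

She should bead-beat the frozen contents, dilute the DNA tenfold, and deeply sequence triplicate high-fidelity amplifications of the porA short variable region, with blanks. For new birds, she should also sequence everything growing on the plate, confluent patches included. After filtering errors and equalising depth, direct reads estimate abundance and plate harvests show what grew. PCR may skew proportions, and one porA type can hide several strains.

Evidence for this picking bias is narrow, so she should check it here. For a missed type at read frequency p, a tiny (1 − p)^36 indicates systematic disagreement. Meanwhile, the draft should report one strain detected, with other abundant strains not excluded.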